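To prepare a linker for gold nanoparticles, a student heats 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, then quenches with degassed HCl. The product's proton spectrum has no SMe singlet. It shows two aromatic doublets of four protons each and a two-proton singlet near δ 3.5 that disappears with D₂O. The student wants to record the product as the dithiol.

**When can these conditions remove a sulfur by ring closure?**

A biaryl with methylthio groups at 2 and 2′ can close to a dibenzothiophene, so its product needs a sulfur count before any oxidation state is assigned.

**Can that happen here?**

It cannot, because sulfurs at 4 and 4′ lie at opposite ends of the molecule, where neither can bridge the rings.

**What should the student record?**

The usual reading holds. Loss of SMe and two exchangeable protons support biphenyl-4,4′-dithiol. The student should finish routine characterization and store it away from air.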